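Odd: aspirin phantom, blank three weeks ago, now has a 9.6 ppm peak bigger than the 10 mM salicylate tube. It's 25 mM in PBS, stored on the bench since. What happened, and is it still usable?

Your aspirin has hydrolyzed to salicylate and acetate. Fresh aspirin is blank because the acetyl group caps the phenol. Losing it exposes the hydrogen-bonded hydroxyl proton that gives salicylate its CEST peak near 9.6 ppm. The half-life in neutral buffer at room temperature is a matter of days, so after three weeks you could easily have 20 mM salicylate or more, comfortably above your reference.

It is no longer usable as an aspirin control, and I wouldn't use it as a salicylate standard either. Ordinary PBS has only about 10 mM phosphate, too little to buffer that much acid, so the pH has probably dropped. That changes the exchange rate, meaning peak height alone won't give you the concentration.

To confirm this and replace it:

1. Measure the old tube's pH, adjust an aliquot to match your reference, and scan it beside fresh 25 mM salicylate at the same pH and temperature. Similar peaks mean nearly complete conversion.
2. If you need a number, read a roughly 200-fold dilution at 296 nm against salicylate standards. Proton NMR also works, with aspirin's methyl signal near 2.3 ppm giving way to acetate near 1.9 ppm at neutral pH.
3. Make fresh aspirin at 4.5 mg/mL in cool PBS on the day of scanning. Bring it to pH 7.2 to 7.4 with dilute NaOH, added slowly with good stirring. Avoid heating or overshooting, since both speed hydrolysis.
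4. Keep it on ice, bring it to temperature just before scanning, and scan it first. At 37 °C, appreciable salicylate can form within a few hours. For long sessions, use 50 to 100 mM phosphate in every tube, since buffer concentration can also affect exchange.

Your original blank scan still stands. If a fresh solution already shows the peak, or the powder smells strongly of vinegar, open a new bottle.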